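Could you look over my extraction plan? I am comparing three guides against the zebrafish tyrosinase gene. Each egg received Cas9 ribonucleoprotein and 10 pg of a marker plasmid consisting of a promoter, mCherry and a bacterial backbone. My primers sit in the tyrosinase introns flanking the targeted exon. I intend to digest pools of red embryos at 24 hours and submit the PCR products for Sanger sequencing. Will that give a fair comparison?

Yes, go ahead with whole-embryo lysates. Injected plasmid causes trouble when it carries the sequence being scored, because copies left in the cytoplasm apparently remain unedited and swamp the indels. That is when you would pellet nuclei through sucrose and double the ribonucleoprotein. Your plasmid is only a marker, and your primers amplify a chromosomal gene, so it contributes nothing to the traces. Keep your normal dose, equal across guides, digest with proteinase K, and compare each trace with an uninjected control using TIDE.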